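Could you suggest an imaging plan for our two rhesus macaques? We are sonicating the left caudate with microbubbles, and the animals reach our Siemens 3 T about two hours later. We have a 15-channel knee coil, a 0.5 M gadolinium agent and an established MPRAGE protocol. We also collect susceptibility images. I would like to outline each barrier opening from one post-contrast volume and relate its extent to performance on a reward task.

A quick outline on MPRAGE could come out too small, because faint caudate enhancement blends into nearby tissue. Changing to FLASH could make it too large, because the flatter background still contains bright vessels. Use T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo. Its echo train also suppresses flowing blood, helping you distinguish leakage from circulating contrast.

1. Finish your susceptibility images and registration MPRAGE before injecting.
2. With your knee coil, set SPACE to TR 700 ms, TE about 6.4 ms, 0.5 mm isotropic voxels and a 128 × 128 × 96 mm field of view. Select transverse orientation, right-to-left phase encoding and prescan normalization.
3. Keep the Siemens T1 preset's bandwidth, flip-angle schedule and echo train length. Shorten the train if your pilot shows blurred foci, or add averages if it is noisy.
4. Give 0.2 mL/kg of your agent, equaling 0.1 mmol/kg. Your transfer time is acceptable, since injection around 2.5 hours after sonication still shows openings. Scan repeatedly in the pilot to pick a post-injection delay, then fix both intervals.
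5. Register SPACE to the anatomy and draw around the enhancement. Follow the full beam path, including the putamen, because the opening may spread or be fragmented by skull distortion.
6. Verify that large vessels are dark and the right caudate has no matching foci. Examine each spot in three planes, since slow veins and normal choroid plexus can be bright.

Other groups have had mixed results. The benefit over MPRAGE is a visual judgment, and the preference over FLASH rests on flow physics. Add a post-contrast gradient echo scan to your first sessions, swapping which runs first, and compare (left caudate mean − right caudate mean) / noise standard deviation. If SPACE disappoints, FLASH with pre-contrast subtraction and vessel masking remains workable.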